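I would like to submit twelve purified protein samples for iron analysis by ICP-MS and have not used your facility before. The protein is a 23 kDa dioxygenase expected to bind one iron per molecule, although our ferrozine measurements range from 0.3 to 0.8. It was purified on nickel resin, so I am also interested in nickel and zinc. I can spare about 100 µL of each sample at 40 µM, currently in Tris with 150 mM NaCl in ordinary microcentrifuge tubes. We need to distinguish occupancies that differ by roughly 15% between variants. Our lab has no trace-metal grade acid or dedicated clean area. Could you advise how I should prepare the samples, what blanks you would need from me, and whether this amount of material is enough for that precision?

Yes, that is enough material. Each sample contains 4 nmol of protein, or about 220 ng of iron at full occupancy. A 40 µL portion diluted to 2 mL gives roughly 13 to 36 µg/L over your ferrozine range, comfortably measurable by collision-cell ICP-MS. That allows duplicate digests, with nickel and zinc read in the same run, and leaves 20 µL for protein measurement.

Please leave the acid digestion to us, since ordinary acid can add significant metal. Tris and 150 mM NaCl are fine at this dilution, and a normal bench will do. Use powder-free gloves and uncolored polypropylene tubes rinsed with ultrapure water, and avoid glass, metal and rubber.

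ICP-MS counts free and bound metal alike. If the proteins have not been desalted or gel filtered since the nickel column or any iron addition, pass them through prewashed spin desalting columns into one batch of Chelex-treated buffer, rechecking its pH first. Expect some protein loss, and avoid EDTA, which may strip the active site. Otherwise, simply spin out any precipitate.

Send three 1 mL buffer blanks in the same type of tube, plus two or three mock samples taken through any desalting or concentration steps. If you skip desalting, use the actual final purification buffer. Digestion blanks and a spike recovery check belong at our end. Label the samples with their concentrations and volumes, and send them frozen.

Protein concentration will probably limit your precision, and could explain some of the ferrozine spread. Measure A280 in triplicate after the last handling step, using each variant's calculated extinction coefficient, and check purity on a gel. With about 3 to 5% overall precision, a 15% relative difference is resolvable with replication, although it is harder at the lowest occupancies. Iron loading also varies between purifications, so attributing a difference to a mutation takes about three independent preparations. If these are twelve different variants, screen them now and repeat the interesting ones alongside wild type.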